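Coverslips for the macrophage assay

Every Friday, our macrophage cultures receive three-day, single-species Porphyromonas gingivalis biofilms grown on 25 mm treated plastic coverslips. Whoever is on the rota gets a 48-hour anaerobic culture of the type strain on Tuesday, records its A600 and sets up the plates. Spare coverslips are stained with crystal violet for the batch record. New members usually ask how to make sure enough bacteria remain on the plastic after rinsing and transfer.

1. Pre-reduce brain heart infusion with hemin and menadione for at least 48 hours, because oxygen hinders growth.
2. Wash the culture once in PBS to remove spent broth, resuspend it in the reduced medium and reread its A600.
3. **Seed at A600 0.01, and do not add extra for safety.** Heavier inocula can reduce or prevent biofilm formation. Multiply the final volume by 0.01 and divide by your reading to get the stock volume.
4. Grow anaerobically for 72 hours, swapping about three-quarters of the medium daily to restore nutrients. The light inoculum withstands this.
5. Rinse gently in PBS, once, to remove loose cells.
6. If coverslips are bare, inspect the wells. Cloudiness suggests failed attachment, so try a lower density first. Clear medium suggests failed growth, so check viability and anaerobiosis.
7. Compare 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures initially and whenever strain, medium, surface or duration changes, because support for the density effect is limited. Choose by blank-subtracted staining after rinsing.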